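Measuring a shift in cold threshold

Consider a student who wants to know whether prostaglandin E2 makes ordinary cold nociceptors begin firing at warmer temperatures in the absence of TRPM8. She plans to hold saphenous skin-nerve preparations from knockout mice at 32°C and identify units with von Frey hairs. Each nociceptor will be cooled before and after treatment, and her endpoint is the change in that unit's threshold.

The choice of search follows from the claim to be made. A claim about the total cold sensitivity of TRPM8 knockout skin needs care, since mechanical searching can pass over a class of vigorous, rapidly adapting cold fibers. For that purpose, one also searches the same filaments with non-contact ice from a baseline of 33–35°C.

Here the endpoint is a paired difference within an identified ordinary nociceptor. Both measurements belong to the same unit, and their difference is the same however many other classes the nerve contains.

The student should isolate each field with a ring, cool it to about 7°C over 60 seconds and note the temperature at which firing begins. After a fixed recovery period and drug exposure, she repeats the ramp, checking the spike waveform to confirm the unit's identity. She then subtracts the first threshold from the second and compares these shifts with those in vehicle-treated units. The von Frey search suits this question, and she should use it as planned.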